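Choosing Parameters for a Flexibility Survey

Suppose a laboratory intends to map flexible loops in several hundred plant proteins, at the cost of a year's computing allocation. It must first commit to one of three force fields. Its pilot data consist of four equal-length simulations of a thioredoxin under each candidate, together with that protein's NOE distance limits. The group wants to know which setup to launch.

This pilot cannot settle the choice, because replicate error bars omit the variation between proteins. Extend it to dozens of proteins. For each, merge the replicates before scoring, since NOEs describe ensembles: R = [mean(d^−p)]^(−1/p) over all frame distances d. Use p = 3, or 6 for runs much longer than the tumbling time. Average max(0, R − limit) over all restraints, and examine the worst, because one misassigned residue can tilt the decision. Then compare several metrics, including hydrogen bonds and J-couplings, using mixed-effects models with force field fixed and protein random. If the metrics conflict, there may be no overall winner.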